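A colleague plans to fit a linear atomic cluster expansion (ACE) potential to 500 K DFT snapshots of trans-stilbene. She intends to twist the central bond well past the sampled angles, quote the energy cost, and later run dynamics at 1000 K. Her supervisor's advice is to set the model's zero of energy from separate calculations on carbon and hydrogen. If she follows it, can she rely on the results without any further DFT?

No. She should follow the advice, and she still needs a check.

Linear ACE fitted after subtracting the mean training energy has slightly lower test errors, yet on azobenzene it predicts an unphysical fall in energy once the central torsion leaves the training range. Fixing the one-body terms to isolated-atom energies keeps that curve sensible much further, though somewhat above DFT. It also gives a qualitatively correct O–H stretch in ethanol. The evidence covers those two coordinates in single-molecule fits, and the reason for the torsional gain is unsettled. Stilbene is similar enough to start the same way, but its protection cannot be assumed.

I recommend this procedure.

1. Calculate the isolated-atom energies E0(C) and E0(H) with exactly the electronic structure settings used for the snapshots.
2. Fix the one-body terms at those values. For stilbene, the energy target is E_total − 14 E0(C) − 12 E0(H). Do not center it afterward, since that would undo the choice.
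3. Fit energies and forces together with a penalty λ‖Γc‖², where c holds the coefficients and the diagonal matrix Γ estimates each basis function's pth derivative.
4. Set λ slightly above the value that minimizes force error. On ethanol's stretch, this trades some force accuracy for much smoother extrapolation.
5. Compare the model with about ten reference calculations along the twist, reaching past the training range to the largest angle she needs. If it fails, add training data there and check a fresh scan.

Even a good curve shape does not make the energy cost quantitative. Nor does a successful scan clear the 1000 K run, because ACE can still fall into holes in the surface during hot dynamics.

She should accept the slightly higher test error, run the scan, take the quoted energy cost from the reference calculations, and validate the hot dynamics separately.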